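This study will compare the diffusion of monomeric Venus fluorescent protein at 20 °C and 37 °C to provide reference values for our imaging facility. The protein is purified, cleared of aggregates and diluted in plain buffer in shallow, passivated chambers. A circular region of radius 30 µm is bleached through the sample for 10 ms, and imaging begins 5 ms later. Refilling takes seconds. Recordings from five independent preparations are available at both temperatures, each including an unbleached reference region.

A hurried comparison can mistake a change in a small slow population for a change in everyone's diffusion rate, because slow molecules bleach more deeply. That risk applies in nuclei, where findings on free fluorescent protein are mixed and residuals need checking in each condition. Our samples are aggregate-free protein in buffer between non-adsorbing surfaces, so they have no source of a slow population. We will use the standard one-component analysis.

Curves will be background-subtracted, divided by the reference signal and normalised to their pre-bleach level. The 15 ms spent bleaching and waiting is negligible beside the recovery time, so bleaching will be treated as instantaneous.

We will fit each complete curve by least squares with the usual uniform-disc diffusion solution, estimating the initial intensity, plateau and characteristic time τ. The coefficient will be D = w²/(4τ), where w is 30 µm. Averaged residuals will be inspected as routine quality control.

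We will report one coefficient per temperature and their ratio, with 95% confidence intervals from resampling preparations. A difference will be interpreted directly as a change in diffusion.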